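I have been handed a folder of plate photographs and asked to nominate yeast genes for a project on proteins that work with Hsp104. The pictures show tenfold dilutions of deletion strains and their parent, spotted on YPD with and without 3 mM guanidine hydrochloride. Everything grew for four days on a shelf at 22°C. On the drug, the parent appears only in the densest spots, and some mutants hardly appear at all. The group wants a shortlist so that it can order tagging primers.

The parent is struggling too, and that shelf is at 22°C. A dose that wild type barely notices at 30°C can block its growth in a cool room, especially in dilute spots. With so weak a reference, I cannot trust a ranking from these pictures.

I will ask for a repeat at 30°C. If the project needs 22°C, I will spot parent and mutants there on 0, 0.5, 1, 2 and 3 mM, with the parent on the same batch at 30°C to check the medium. I will photograph at matched times, wait for late colonies, and take the highest dose that reliably yields isolated ones. No effective, tolerated dose is established at 22°C, so I must also show that mine cures a prion reporter.

For each strain I will divide growth with drug by growth without, then compare that with the parent's ratio at the same temperature. Even a low ratio could reflect another action of guanidine. A gene makes my shortlist only if deleting HSP104 in that mutant reproduces the defect without drug. The primers can wait.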